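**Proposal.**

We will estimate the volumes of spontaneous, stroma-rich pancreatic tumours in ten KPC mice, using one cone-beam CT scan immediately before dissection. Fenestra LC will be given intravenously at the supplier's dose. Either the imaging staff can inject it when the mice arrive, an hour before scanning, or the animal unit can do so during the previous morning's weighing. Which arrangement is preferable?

**Review.** Radiation from imaging cannot distort tumour growth here, since the only scan is terminal. The real difference is how long a resistant tissue gets before its sole assessment. Cut that short, and a low rate reads as zero. Drug screens mislabel some cancer lines this way: they seem untouched by an MTAP enzyme inhibitor after six days but respond strongly after twelve.

Injection on arrival would put your tumours in that position. You would see mostly vessels and decide that the masses could not be measured.

Choose the previous morning. Despite being designed for liver, Fenestra LC enhances KPC tumours at about 24 hours, with some patches matching the liver itself. Please specify that interval, and include the faint regions when calculating volume. Support for the method is only qualitative, so compare each contour with the mass found at dissection.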